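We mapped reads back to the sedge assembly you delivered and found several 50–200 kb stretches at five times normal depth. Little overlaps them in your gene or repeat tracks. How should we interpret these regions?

These are most likely collapsed tandem repeats, where the genome has about five copies for each one assembled. A 100 kb stretch would then represent roughly 500 kb. Empty tracks fit this, because repeat libraries often miss satellites and gene annotation usually omits rDNA.

I'd check the possibilities in this order:

1. Satellites show up as dense blocks in a self dot plot, and TRF or TRASH will identify the repeat unit. Sedges are holocentric, and some have centromeric arrays dispersed along their chromosomes.
2. Plastid or mitochondrial insertions attract reads from the organelles themselves. Remap with both organelle genomes included and see whether depth falls.
3. Ribosomal DNA arrays commonly collapse, and barrnap will find them in minutes.
4. Other collapsed duplications show variants at around 20% or 40% of reads. A blastx search can reveal any genes that were missed.

Before starting, recalculate depth using primary alignments with mapping quality of at least 20. If the excess disappears, ambiguous mapping is involved, although the repeats may still be collapsed. If the reads came from another plant, copy number could also truly differ.

Usually no reassembly is needed. Flag the regions in a BED file and exclude them from variant calling. Long reads clipped at one position with none spanning it would justify checking that join.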